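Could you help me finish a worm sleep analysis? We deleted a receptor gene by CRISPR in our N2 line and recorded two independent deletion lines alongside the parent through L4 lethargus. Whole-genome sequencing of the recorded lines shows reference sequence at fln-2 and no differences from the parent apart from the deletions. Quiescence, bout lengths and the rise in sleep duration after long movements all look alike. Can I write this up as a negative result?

A comparison between strains measures the effect of every genetic difference between them. That causes trouble when a mutant brings extra variants along. Stock-center ceh-17(np1), for example, carries fln-2(ot611) and shows its low quiescence only after outcrossing, although its sleep scales poorly with prior movement in either background.

Your sequencing shows that the deletions are the only differences, so go ahead with the direct comparison. Further crosses are unnecessary.

For each worm, divide quiescent frames by total frames in ten-minute windows. Estimate each line's difference from the parent with a confidence interval, using animals as replicates. Include lethargus length, bout durations, transition counts and activity outside lethargus. Support your observation about sleep after long movements by reporting the interaction between genotype and preceding motion duration, with bouts grouped by worm.

If the intervals exclude effects large enough to matter, state that the receptor is not required for these features of L4 sleep under your conditions. Agreement between independent alleles strengthens that conclusion.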